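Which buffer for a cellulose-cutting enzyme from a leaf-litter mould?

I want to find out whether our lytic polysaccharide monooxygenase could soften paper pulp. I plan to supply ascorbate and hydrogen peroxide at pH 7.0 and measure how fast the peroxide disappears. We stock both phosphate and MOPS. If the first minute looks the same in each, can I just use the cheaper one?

Best answer: Matching starts are not enough. With the fungal enzyme NcAA9C at pH 7.0, phosphate slows copper reduction about tenfold compared with MOPS and brings earlier inactivation on xyloglucan, yet the initial rate is unchanged. The bacterial enzyme SmAA10A is little affected, so assume neither safety nor harm for yours. Phosphate would have to match MOPS, at the same pH, on reduction rate by anaerobic stopped-flow fluorescence, on initial rate and on the full progress curve. For your pulp work, use 50 mM MOPS and record peroxide consumption until the curve levels off.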